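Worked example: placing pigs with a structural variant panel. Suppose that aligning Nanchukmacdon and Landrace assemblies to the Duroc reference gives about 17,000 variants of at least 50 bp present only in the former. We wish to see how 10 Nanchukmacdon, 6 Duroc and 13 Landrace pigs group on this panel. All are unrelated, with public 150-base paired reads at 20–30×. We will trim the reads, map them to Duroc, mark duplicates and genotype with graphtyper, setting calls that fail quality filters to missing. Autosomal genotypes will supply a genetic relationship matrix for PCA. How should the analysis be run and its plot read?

Let's follow a DNA fragment from one pig to the plot. Its sequence survives storage and library preparation essentially unchanged, so the awkward moment comes at mapping. If it matches Duroc, it usually finds its place. If it spans a non-reference junction, it may be clipped, and if it lies inside a repeated insertion, it may land elsewhere. Graphtyper realigns reads against both alleles, which recovers much of this evidence, although some sites will fail.

Could those failures separate the breeds by themselves? We would need substantial missingness, shared within breeds, to outweigh real frequency differences at thousands of sites. With equal read lengths and 20–30× coverage throughout, that is unlikely. Filling a missing call with the site mean also tends to pull a pig towards the centre. We can confirm this by plotting the components against call rate and repeating the PCA on completely genotyped sites.

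Next we ask how our fragment's variant got onto the panel. It was present in one Nanchukmacdon assembly and absent from one Landrace and one Duroc assembly. That favours alleles common in Nanchukmacdon, so some separation is built in. However, absence from one assembly does not mean absence from a breed, and many of these alleles will still segregate in the other pigs.

So we run the analysis as planned, keeping polymorphic autosomal sites with roughly 90% or better call rate and a minor allele frequency above about 5%, then building the matrix and reporting the variance explained. We expect Nanchukmacdon to separate on the first component, with Duroc and Landrace probably resolving on the same or the next one. We read those clusters as real genotype differences on this selected panel. Their spacing does not measure genome-wide divergence or show that every variant is breed-specific.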